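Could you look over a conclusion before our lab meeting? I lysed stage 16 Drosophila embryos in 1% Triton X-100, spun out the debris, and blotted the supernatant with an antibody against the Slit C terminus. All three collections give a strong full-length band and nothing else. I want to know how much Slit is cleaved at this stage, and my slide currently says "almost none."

Most people would try a longer exposure, but that cannot reveal a fragment you never extracted. A missing band alone cannot measure cleavage. For unknown reasons, labs differ: this fragment can be clear near 80 kDa without collagenase, or rarely visible until collagenase reveals it near 40 kDa. Check both sizes yourself, then probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage. Next, blot a hot SDS extract of the insoluble pellet and the medium from gently dissociated embryos. Compare those cells with and without collagenase. A band appearing only after digestion suggests matrix retention.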